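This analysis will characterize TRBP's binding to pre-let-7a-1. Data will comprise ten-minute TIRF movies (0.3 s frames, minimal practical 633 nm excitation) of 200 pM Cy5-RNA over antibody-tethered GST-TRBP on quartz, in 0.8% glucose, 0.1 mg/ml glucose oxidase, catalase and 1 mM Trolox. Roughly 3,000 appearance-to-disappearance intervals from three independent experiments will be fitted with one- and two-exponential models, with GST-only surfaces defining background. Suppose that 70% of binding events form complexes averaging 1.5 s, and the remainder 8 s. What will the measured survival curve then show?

We are borrowing a method that works best for well-separated molecules whose dye outlasts binding and whose binding outlasts a frame, so let's check those properties here.

First, could Cy5 bleach while the RNA is still bound? To shorten 8 s by a fifth, we would need a bleaching lifetime of about 32 s. With weak excitation, oxygen scavenging and Trolox to suppress blinking, roughly a hundred seconds or more is plausible. At 100 s, we would measure 1.48 and 7.4 s, leaving both populations clear. Nothing about this RNA or protein suggests unusually rapid bleaching.

Second, can we catch the short events? Their mean spans five frames. Losing events shorter than one or two frames would lower the fast share among those detected to roughly 63 to 66%, but would preserve the decay constants if we include that cutoff in the fit.

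We should therefore see a biphasic curve close to S(t) = 0.7 exp(−t/1.5) + 0.3 exp(−t/8), with about half surviving at 1.5 s, 19% at 5 s and 9% at 10 s. On a semilog plot, a steep initial drop gives way to a shallower straight tail, and two exponentials should clearly fit better than one.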